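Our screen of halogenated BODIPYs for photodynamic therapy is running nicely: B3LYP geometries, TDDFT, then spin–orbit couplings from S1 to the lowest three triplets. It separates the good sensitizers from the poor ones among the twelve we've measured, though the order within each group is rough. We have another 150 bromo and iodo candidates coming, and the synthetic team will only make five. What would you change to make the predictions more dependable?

I'd keep the screen as a first filter and spend the extra effort on the best twenty or so. It already separates good from poor, and finer ranking may depend on other properties, since triplet yield saturates once crossing outruns fluorescence and internal conversion.

The main electronic weakness is the gaps. TDDFT typically puts BODIPY S1 too high and T1 too low, which can misidentify the accepting triplet. Use the Tamm–Dancoff approximation for more stable triplets, then recalculate the shortlist with SCS-CC2 or DLPNO-STEOM-CCSD and a triple-zeta basis. Check that bromine and iodine get consistent relativistic treatment, such as all-electron X2C with mean-field couplings.

With iodine on a planar core, the low ππ* states barely couple to each other, but can borrow coupling from higher iodine lone-pair (nπ*) and C–I σ* states. For those candidates, inspect about ten singlets and ten triplets with M06-2X or Tamm–Dancoff BHLYP, since B3LYP puts the charge-transfer nπ* states roughly 1 eV too low. Whether this improves ranking needs testing on your measured dyes.

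Next, optimize S1 and the nearby triplets and calculate rates, which combine coupling, gap and reorganization. A Marcus expression is a cheap start. For planar dyes with small couplings, include Herzberg–Teller terms or average squared couplings over about 50 Wigner geometries. Try this on your twelve first, and keep it only if the ranking improves beyond experimental error. Twelve compounds won't support much fitting.

For the final choice, require T1 comfortably above the 0.98 eV needed to make singlet oxygen, particularly for red absorbers. Favor strong absorption at your treatment wavelength, and penalize freely rotating meso aryl groups, poor solubility and likely aggregation.

I'd make three top scorers from different structural families, one strong bromo candidate and one promising compound on which the methods disagree. If possible, measure the first two under the same conditions as your twelve before committing to the rest.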